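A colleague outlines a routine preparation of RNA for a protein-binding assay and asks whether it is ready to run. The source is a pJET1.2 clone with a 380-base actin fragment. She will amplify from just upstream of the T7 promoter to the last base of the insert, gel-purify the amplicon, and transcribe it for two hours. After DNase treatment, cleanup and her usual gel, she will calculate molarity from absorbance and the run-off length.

The plan is sound. T7 templates from this vector can give an extra, shorter RNA when the polymerase travels across the plasmid's replication origin, and a molarity based on run-off length would then be wrong. Your amplicon ends at the last base of the insert, before the origin, so the polymerase never meets that region. There is no reason to change vectors or compare templates cut at different sites. Make the RNA as outlined, run your usual gel, and use the run-off length in the calculation.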